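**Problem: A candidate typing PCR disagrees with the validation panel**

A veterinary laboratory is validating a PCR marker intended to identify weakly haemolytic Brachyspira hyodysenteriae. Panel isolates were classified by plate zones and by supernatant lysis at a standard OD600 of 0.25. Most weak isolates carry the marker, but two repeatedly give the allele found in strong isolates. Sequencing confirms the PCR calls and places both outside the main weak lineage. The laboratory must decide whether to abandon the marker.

**Possible cause:** The panel labels may be wrong. Certain strains show strong haemolysis only once the culture is denser, so a faint zone and a low early reading can agree and still mislead. These strains may carry the usual strong alleles, making a useful marker appear to fail.

**Action:** Measure haemolysis at a higher density before judging the PCR.

1. Begin with the two discordant isolates and one from the main weak lineage, then extend testing to the other weak panel members.
2. Collect supernatants from independent cultures at OD600 0.25 and 0.55, each within about 0.05. Grow a strong reference and a known weak control to the same densities. Pilot growth curves will show whether your medium or instrument needs different harvest points.
3. Incubate with washed sheep erythrocytes, alongside sterile broth and detergent controls, and read the absorbances. Percentage lysis equals 100 × (sample − broth)/(detergent − broth). Repeat saturated samples after dilution.
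4. Analyse the densities separately, comparing each isolate with the reference and adjusting for multiple comparisons. Assess differences against the variability of the controls.

**Interpretation:** An isolate that reaches the reference at the later harvest is strong in capacity. Correct its label and flag it as density dependent. One that remains clearly lower at both harvests is weak, and if it lacks the marker, that is a real miss. Treat candidates lacking a later reading as unresolved. Recalculate marker performance with and without the flagged isolates.

**Cautions:** Never change a label to fit the PCR or the tree, since the validation would become circular and could conceal a separate weak lineage. A marker confined to one lineage may only track ancestry. How commonly density causes misclassification is unknown, and 0.55 is a provisional choice, so add a later harvest if activity has not levelled off. Neither haemolysis category establishes an isolate's ability to cause disease.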